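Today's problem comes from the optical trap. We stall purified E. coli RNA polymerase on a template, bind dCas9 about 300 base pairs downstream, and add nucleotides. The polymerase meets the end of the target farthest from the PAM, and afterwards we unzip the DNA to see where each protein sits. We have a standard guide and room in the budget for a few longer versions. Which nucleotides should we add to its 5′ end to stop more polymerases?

Most people would add some arbitrary bases, hoping that extra bulk gets in the way. Expect that to weaken the block. Polymerase coming from this side rezips the DNA bubble and displaces the guide from its 5′ end. A dangling tail probably helps that peeling begin, and saturating the target beforehand cannot prevent eviction.

What you want is an extension with a partner. Add an inverted repeat of six or seven nucleotides that can pair with the displaced DNA strand, bridging the bubble. Read-through should drop from roughly four in ten to roughly one in ten.

Run three guides: unmodified, bridging, and one with a noncomplementary tail of the same length. Evidence for the tail effect is thin and its mechanism is inferred, so measure your own. Size the experiment from a pilot, remembering that separating 40% from 60% takes about 100 collisions per guide. Use several chambers, fix chase time and GreB, and correct for templates where no collision occurred. Finally, inspect the unzipping traces. Bridging should erase the PAM-distal force dip in most of them.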